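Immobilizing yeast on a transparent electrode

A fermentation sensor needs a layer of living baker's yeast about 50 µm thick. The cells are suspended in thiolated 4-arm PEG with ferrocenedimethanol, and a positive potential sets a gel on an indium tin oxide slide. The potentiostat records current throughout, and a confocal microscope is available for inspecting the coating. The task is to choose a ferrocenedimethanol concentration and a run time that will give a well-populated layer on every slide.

Establish the mediator concentration first, with the yeast present. Ferrocenedimethanol is oxidized at the electrode and then oxidizes thiols to form crosslinks. Living cells probably reduce some of it first, sending it back to carry more current without building gel. Qualitatively,

crosslinking rate ∝ oxidant supply rate − competing consumption rate.

When supply barely matches consumption, a longer run adds charge but hardly any coating. A dilute mixture therefore cannot be assumed to catch up with a concentrated one, even at modest cell loading.

1. Label about 0.1% of the PEG with a fluorophore distinct from the cell label, since cell positions cannot reveal empty gel.
2. Fix the interval between loading and deposition. Settling can multiply the trapped population without altering thickness.
3. Begin at 5 mM and +0.8 V, then cover 0.5–5 mM and 10–120 s. Extra voltage is unlikely to compensate for scarce mediator.
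4. Rinse the gels and measure thickness and cell number in confocal stacks.
5. Calculate charge as Q = ∫I dt, and plot both measurements against it, with one curve per concentration. Compare runs of equal charge, noting their mean current density, Q/(area × time).
6. Wherever charge rises while thickness stays flat, raise the concentration. If that same mixture gels with yeast-sized inert beads in place of yeast, the cells are implicated.
7. Adjust time only at a concentration safely above the failing range.

With E. coli, gel growth is poor below about 2 mM. At 5 mM, expect roughly 60 µm in a minute, increasing approximately with the square root of time and seldom passing 100 µm. These figures apply to one formulation and runs of up to two minutes, so yeast need their own calibration. Consumption of oxidant by cells is an inference that has not been measured directly.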